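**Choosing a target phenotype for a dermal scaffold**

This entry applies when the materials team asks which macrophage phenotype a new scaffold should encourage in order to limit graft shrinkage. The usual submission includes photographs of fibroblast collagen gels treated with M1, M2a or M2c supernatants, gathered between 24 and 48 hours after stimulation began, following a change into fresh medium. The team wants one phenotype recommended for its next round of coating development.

1. Obtain and measure 0–24 hour supernatants before recommending anything. The submitted media may lack the initial M1 cytokine surge, making phenotypes appear interchangeable and misdirecting coating work.
2. Compare both windows across three or more batches for TNF-α, IL-1β, IL-18, IL-12, IL-8, MCP-1, TGF-β and the stimulating cytokines. Evidence on timing is sparse, and the existing photographs may suffice if the distinguishing factors persist.
3. Where they fade, reproduce each phenotype's average early levels with recombinant proteins. Exclude the stimulants, because LPS/IFN-γ changes compaction by itself.
4. Run each blend with and without stimulants held cell-free in the incubator for 24 hours, which mimics their decay. Include early supernatant as the reference, stimulants alone to reveal carryover effects, and plain medium as the baseline. Keep serum matched, preferably at 2.5%, since more can hide differences.
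5. Require blend plus stimulants to approximate early supernatant. Otherwise, revisit the ingredients and active doses.
6. Base the recommendation on area loss with blends alone through 72 hours, since differences may emerge late. Mark it provisional, because blends lack vesicles, lipids and two-way cell signalling.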